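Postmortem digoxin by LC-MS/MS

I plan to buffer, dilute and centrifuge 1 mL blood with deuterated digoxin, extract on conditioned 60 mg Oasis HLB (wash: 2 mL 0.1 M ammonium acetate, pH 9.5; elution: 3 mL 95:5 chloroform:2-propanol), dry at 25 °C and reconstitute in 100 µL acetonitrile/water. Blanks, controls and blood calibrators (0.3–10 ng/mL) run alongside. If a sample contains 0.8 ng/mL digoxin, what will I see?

Your sample supplies 0.8 ng, giving at most 8 ng/mL after reconstitution. Could extraction lose most of it? Digoxin remains neutral at pH 9.5 and stays on HLB through a wholly aqueous wash, while 3 mL of chloroform/2-propanol provides many bed volumes of effective eluent. Even 50% recovery would leave about 4 ng/mL, readily measurable by LC-MS/MS, and the deuterated standard and blood calibrators share any loss.

You should see a clear digoxin peak alongside the internal standard, with an area ratio roughly 2.7 times that of the lowest calibrator, reading close to 0.8 ng/mL.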